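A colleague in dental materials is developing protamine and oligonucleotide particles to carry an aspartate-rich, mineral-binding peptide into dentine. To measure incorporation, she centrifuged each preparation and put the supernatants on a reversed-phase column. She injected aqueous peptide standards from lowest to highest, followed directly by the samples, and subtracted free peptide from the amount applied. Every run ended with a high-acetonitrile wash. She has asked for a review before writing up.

The series should be repeated with protamine added throughout. Acidic peptides can remain partly in the chromatograph despite a strong wash, especially from concentrated solutions lacking protamine. Her standards may therefore have lost signal, and the highest may have contributed peptide to the first sample. Both errors would make incorporation look too low.

She should combine 10 µL of 1.5 mg/mL protamine with 190 µL of each standard and each separated supernatant, including those that already hold some. The solutions must remain clear, and the two compounds must resolve on the column. With the curve based on concentrations before this addition, incorporation (%) is 100 × (1 − free / applied).

The resulting 75 µg/mL is only a starting value, since experience is confined to one peptide and the mechanism is unproven. To test it, she should run her strongest standard with and without the addition, placing a protamine-only blank after each. The blank following the treated standard should be practically free of peptide. Peak area should also hold steady up to the most protamine any vial will contain. Failure on either count calls for trying a larger addition.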